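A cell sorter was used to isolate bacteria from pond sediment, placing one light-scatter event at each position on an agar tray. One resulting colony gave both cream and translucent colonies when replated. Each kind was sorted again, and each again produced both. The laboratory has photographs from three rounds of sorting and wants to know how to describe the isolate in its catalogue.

Vortex one colony at maximum speed for five minutes in buffer with sodium deoxycholate, plate dilutions, and test whether the descendants breed true. The reasoning starts with the sorter, which deposits particles. One particle may hold two attached organisms, whose colony supplies more mixed particles, so every round can repeat the pattern. Persistence therefore cannot establish dimorphism until the particles are broken apart. No detergent dose is established, so compare dilute concentrations with plain buffer and use one both types survive. Stable, genetically distinct descendants warrant two catalogue entries.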